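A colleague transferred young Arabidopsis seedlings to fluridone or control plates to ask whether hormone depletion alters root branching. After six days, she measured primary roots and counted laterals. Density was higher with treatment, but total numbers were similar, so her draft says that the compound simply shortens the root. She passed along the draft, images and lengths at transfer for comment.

Checking totals was reasonable, but it cannot support that conclusion. Fluridone raises the actual number of laterals on root formed before transfer and lowers it on root formed later. Similar totals are just what those changes can produce together. Restricting the analysis to later growth would also overlook the increase.

She should use the recorded starting lengths to estimate each old tip position, then recount on both sides. Each segment needs its own count, length and comparison with the equivalent control segment. If the older segment carries more laterals, shortening is not the whole explanation.

The endpoint also needs attention. Root auxin rises during the first day and probably drives the induction, whereas growth inhibition deepens after roughly two and a half days. Day six merges these phases. I recommend a repeat with tips marked at transfer, daily photographs and separate scoring at three to four days. The photographs will also show whether these timings, which have limited support, hold on her plates.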